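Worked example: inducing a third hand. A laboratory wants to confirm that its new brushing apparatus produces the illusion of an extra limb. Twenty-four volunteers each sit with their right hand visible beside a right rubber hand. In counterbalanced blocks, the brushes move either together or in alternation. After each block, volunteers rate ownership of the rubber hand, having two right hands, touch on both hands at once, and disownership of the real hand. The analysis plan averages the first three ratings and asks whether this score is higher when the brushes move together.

An average serves well when the control is expected to lower all its components. It can mislead when a matching rubber hand is compared with a wrong-sided one and both are brushed synchronously. In that comparison, ownership can fall while duplicated touch stays high, so the touch item dilutes the effect.

Here the same right rubber hand is used throughout, and only timing changes. Asynchronous brushing removes the correspondence between seen and felt strokes that supports both ownership and duplicated touch. All three ratings should fall together, and the planned average is appropriate. The analysis proceeds as usual.

First, confirm that the three items use the same scale and direction. Average them for each volunteer in each block, leaving out real-hand disownership as planned.

Second, subtract each volunteer's asynchronous score from their synchronous score to obtain a difference, D. Pairing removes stable differences in how generously people use rating scales. Plot the differences to look for entry errors and extreme values.

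Third, calculate t = mean(D)/(SD(D)/√n). With 24 volunteers there are 23 degrees of freedom, and the two-sided 5% critical value is about 2.07. Timing usually has a large effect on these ratings, so this sample should be adequate.

Fourth, report both condition means, the mean difference and its 95% confidence interval, mean(D) ± 2.07 × SD(D)/√24. Give the standardised effect as dz = t/√24.

Finally, inspect the disownership rating. An extra hand implies that the real one still feels owned, and evidence on this point is mixed enough to warrant checking in each setup.

If the synchronous score is reliably higher, lies in the agreement range and is accompanied by continued ownership of the real hand, the laboratory can conclude that its apparatus produces the reported illusion. The single pooled comparison remains the primary test.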